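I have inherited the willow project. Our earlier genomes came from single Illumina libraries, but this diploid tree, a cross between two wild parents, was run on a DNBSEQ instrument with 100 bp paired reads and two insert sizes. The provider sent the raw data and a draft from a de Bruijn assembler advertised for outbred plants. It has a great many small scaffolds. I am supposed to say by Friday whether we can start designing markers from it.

What I need to know is whether each locus appears once. Changing the instrument leaves me with short reads in a graph, where divergent parental alleles can become separate contigs. Even software built for heterozygous genomes can shatter after a tiny parameter change, adding perhaps 50% in redundant scraps while dropping real loci. Checking that there is enough sequence would reassure me wrongly. That percentage rests on little evidence, so I will measure our own excess.

The raw k-mer spectrum will give me target values for haploid size and heterozygosity. My main test is to align the reads to the draft, discard duplicates, and calculate called SNPs per base. I will also compare depth with aligned bases divided by haploid size. Extra length with too few SNPs and thin coverage would point to separated alleles. Deep, SNP-rich patches would point to merged paralogs, which also make poor markers.

I will total the length at 200 bp and 1 kb cutoffs too. If it plunges, or the mapping shows expansion, markers must wait while I try adjacent settings and retest.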